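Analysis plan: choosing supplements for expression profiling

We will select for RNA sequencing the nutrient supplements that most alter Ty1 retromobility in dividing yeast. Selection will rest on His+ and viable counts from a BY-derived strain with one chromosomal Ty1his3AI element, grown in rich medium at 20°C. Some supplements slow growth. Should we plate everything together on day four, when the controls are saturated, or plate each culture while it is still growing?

We will plate during growth. Early stationary phase can depress apparent rates around sixfold, enough to create or conceal a supplement effect. Overnight regrowth of stationary cells at 30°C can itself lower the His+ fraction, so none will be used.

Replicates will start at 5,000 cells/mL and be plated immediately upon reaching a shared mid-exponential density, approximately equalizing doublings. Phase and doublings will accompany each estimate, and no estimate will be presented as a true insertion rate. Supplements showing the largest reproducible differences from matched controls will advance to sequencing.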